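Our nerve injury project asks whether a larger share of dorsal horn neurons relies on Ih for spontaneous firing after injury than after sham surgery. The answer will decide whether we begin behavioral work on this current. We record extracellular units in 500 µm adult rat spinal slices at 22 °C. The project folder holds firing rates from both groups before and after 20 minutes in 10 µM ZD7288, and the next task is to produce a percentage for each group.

Collect new recordings before comparing the groups. In this preparation, ZD7288 can take 70–90 minutes to remove nearly all Ih. A unit still firing at 20 minutes may simply be incompletely blocked, so both percentages could be too low, and a difference in drug access could pass for an injury effect.

1. Establish the exposure from the current itself. Voltage-clamp a few neurons from each group at the usual depth, temperature and flow. Give 1.5-second steps from −60 to −130 mV and measure I as steady-state minus instantaneous current. Choose a time when 1 − I(t)/I(baseline) has leveled off near one in both groups. Firing is an unreliable guide because it can hold steady during partial block.
2. If clamping is impractical, adopt 90 minutes. Little evidence supports this default, so check it when you can, and recalibrate if conditions change.
3. Record baseline during minutes 0–10 to confirm stability.
4. Apply 5 µM NBQX and 20 µM picrotoxin during minutes 10–40, so that lost input is less likely to be mistaken for an intrinsic effect. Minutes 35–40 supply the control rate.
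5. Add 10 µM ZD7288 with those blockers still present. On the default schedule, continue to minute 130 and count spikes only during minutes 125–130, when block should be nearly complete.
6. Score units that survived synaptic blockade as inhibited if they fall to 20% of control or less. Tabulate regular units separately, because most irregular ones depend on synaptic input. Regular means an interval standard deviation below half the mean, using burst onsets for bursting cells.
7. Run equally long vehicle recordings and follow spike waveforms, since rundown and lost units both mimic inhibition.
8. Compare the inhibited percentages between injured and sham animals. Describe them as support for Ih dependence, since prolonged ZD7288 can also affect other channels and transmitter release.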